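Dear colleague,

Supplying more of whatever drives a process can leave you with less of what you wanted. Polymer chemists see this when joining acetoacetate-bearing chains with 1,3-diaminopropane. Beyond roughly matched proportions, extra linker lowers the softening temperature, probably because it loops back on itself instead of tying chains together. Nitrogen analysis can still look fine. The general point is that the amount of material present says little about how much is properly assembled. That brings me to your project.

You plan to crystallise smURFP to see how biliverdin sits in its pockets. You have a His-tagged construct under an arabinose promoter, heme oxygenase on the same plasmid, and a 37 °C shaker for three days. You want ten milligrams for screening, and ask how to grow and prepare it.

A target in milligrams invites you to turn production right up, which is where completeness can suffer. Arabinose is your linker dose, and protein yield your reassuring nitrogen figure. No rings are involved here; the cells probably just run short of biliverdin. At 0.02% arabinose, expect only one chain in five to carry it. You might get feeble ligand density and decide that the pockets cannot all be occupied.

They can. Loading depends on how strongly you express the protein, and a dimer will take two chromophores. Pilot 0.002% beside 0.02%, judge the loaded fraction by denaturing LC-MS, and make up any shortfall in yield with more culture. Then shake the weakly induced protein, at 40 µM, with 400 µM biliverdin in PBS containing 10% fetal bovine serum for 24 hours at 37 °C. This is only known to approach saturation from well-loaded material. Repurify on nickel and check that the apo peak has almost vanished before setting drops, but screen widely, because fully loaded smURFP can give poorly diffracting crystals and saturation alone may not get you a structure.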